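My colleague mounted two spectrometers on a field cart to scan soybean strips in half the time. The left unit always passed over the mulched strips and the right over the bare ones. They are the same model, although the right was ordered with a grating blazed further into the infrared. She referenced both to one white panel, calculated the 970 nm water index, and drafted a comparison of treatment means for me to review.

The mulch effect is confounded with the grating. Different optics can offset this index even with a shared panel, and the direction is not established.

Aim both units at the same wet and dry canopies simultaneously, matching viewing geometry and smoothing. Plot left minus right against each pair's mean. If it is flat, add the average difference to the right unit's values. If it trends, use Deming regression. Verify agreement on unused plots, then retest mulch with calibration uncertainty included. Until then, the draft cannot attribute any gap to treatment.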